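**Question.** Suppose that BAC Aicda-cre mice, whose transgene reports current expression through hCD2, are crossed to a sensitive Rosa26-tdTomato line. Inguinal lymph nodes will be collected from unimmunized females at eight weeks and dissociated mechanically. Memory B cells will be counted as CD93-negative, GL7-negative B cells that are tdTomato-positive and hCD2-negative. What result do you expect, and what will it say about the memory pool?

**Model answer.** One positive signal establishes identity here, and the other gates merely exclude alternatives. Any unexamined population that gives that signal will be added to the count. The Legiolert water test has this weakness: brown or cloudy wells are scored as *Legionella pneumophila*, although other bacteria can change them too.

The unexamined cells in this plan are naive B cells. Their precursors can express enough Aicda to trigger Cre without staining for hCD2, and the label outlasts CD93. In young, unimmunized spleen, this can explain most labeled mature cells. I would therefore suspect an overcount in these nodes, suggesting more immune experience than the mice have had. It is only a suspicion, since the tissue and reporter differ and laboratories report mixed results.

To settle it, take each mouse's spleen as well. Divide the labeled fraction of its transitional T2 cells by that of mature non-germinal-center cells in the nodes. Assuming stable labeling and equal survival, a ratio near one means that development could explain nearly all the label. Count cells as memory only with independent evidence, such as surface IgG or IgA, and state that this misses unswitched memory.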